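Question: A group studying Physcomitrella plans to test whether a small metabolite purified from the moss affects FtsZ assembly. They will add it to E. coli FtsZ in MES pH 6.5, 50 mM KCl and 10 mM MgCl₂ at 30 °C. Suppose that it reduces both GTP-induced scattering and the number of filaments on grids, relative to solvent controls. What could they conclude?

Model answer: A conventional buffer can invalidate an assay when it is extended to a homologue that will not stay dissolved in it. Physcomitrella's own FtsZ1-2 and FtsZ2-1 are examples. They aggregate at neutral pH or higher salt, and are assembled instead in sodium-free 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol.

That difficulty requires a susceptible protein, and the moss contributes only a metabolite here. The FtsZ is from E. coli, which assembles well at pH 6.5. The group should retain the buffer and conclude that the metabolite reduces assembly of E. coli FtsZ in vitro.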